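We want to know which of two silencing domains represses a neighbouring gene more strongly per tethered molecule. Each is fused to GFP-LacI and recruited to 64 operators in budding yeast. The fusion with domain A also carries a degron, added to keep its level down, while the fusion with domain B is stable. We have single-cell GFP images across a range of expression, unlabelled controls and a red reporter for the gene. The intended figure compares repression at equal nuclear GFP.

That figure could make domain A look weak merely because fewer copies of it reach the gene's neighbourhood and stay there. Equal nuclear GFP need not mean equal tethering.

To see why, let θ be the occupied fraction and C the free concentration. Binding supplies molecules at kon × C × (1 − θ). Dissociation and degradation remove them at (koff + kdeg) × θ. At steady state, θ = C/(C + Kd,app), with Kd,app = (koff + kdeg)/kon. LacI's koff is small, so degradation can cut occupancy by tenfold or so below saturation. That error would pass straight into the estimate of repression per molecule.

The best remedy is to rebuild A without the degron and lower its level with a weak promoter. Then measure the bound amount for each fusion separately.

1. Image a range of expression with identical settings, and subtract autofluorescence using the unlabelled cells.
2. Integrate each background-subtracted spot and a nuclear ring around it.
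3. Locate the plateau of spot against ring intensity. Assign it N = 128 molecules, two per operator. If the degron fusion never levels off, do not treat its brightest spots as full.
4. Convert the ring signal using C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free. If all cells are saturated, give only an upper bound on Kd,app.
6. Compare repression at equal bound number, N × spot/plateau, preferably at the lowest expression near saturation.

Confirm that the plateau scales with array size and that C agrees with tagged proteins of known abundance, since an incompletely filled plateau inflates both bound numbers and Kd. Do not substitute a correction based on half-life. The turnover model is supported only qualitatively, and the degron could also interfere directly.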